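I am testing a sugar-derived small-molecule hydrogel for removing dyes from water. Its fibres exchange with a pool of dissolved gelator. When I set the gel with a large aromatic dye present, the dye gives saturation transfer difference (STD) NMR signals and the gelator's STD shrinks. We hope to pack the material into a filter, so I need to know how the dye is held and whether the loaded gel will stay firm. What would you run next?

Measure how much gelator remains solid and whether the dye has become rigid too. Your spectra resemble competition, but a self-assembled network can grow to include a newcomer, even a large one that keeps exchanging. Reduced gelator STD therefore cannot tell you whether firmness rises, falls or holds.

Prepare dyed and plain gels with identical gelator concentrations. When their signals stop changing, acquire fully relaxed proton spectra with a coaxial standard. Divide visible concentration by total concentration and subtract from one to obtain the solid fraction.

Next, examine the gels by carbon-13 cross-polarisation magic angle spinning NMR. Avoid drying, which would precipitate free dye. Broad dye resonances alongside its STD favour incorporation, and the gel may be firmer if solid gelator has also increased. Sharp resonances matching pure dye, plus new powder diffraction reflections, mean separate crystals. Missing resonances with weak STD favour surface contact. A larger dissolved gelator pool warns of softening.

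Evidence across gelator families is thin, so compare storage moduli before packing the filter, allowing roughly 10% for noise.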